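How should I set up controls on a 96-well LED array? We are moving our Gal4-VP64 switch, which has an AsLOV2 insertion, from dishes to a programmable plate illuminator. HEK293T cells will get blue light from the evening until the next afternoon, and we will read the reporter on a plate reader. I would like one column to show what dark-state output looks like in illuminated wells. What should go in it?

Most people would fill that column with C450V and assume that it ignores light. In this switch, overnight illumination can shift its expression about twentyfold, and it lowers output even in darkness. A different illuminator gives you no reason to trust it. The lit mimic I532E/A536E responds too, whereas Q513L stays unresponsive. Labs have had differing results with these mutants, so try them on your array first.

Lay out Q513L, C450V, the parent switch and Gal4-VP64 without AsLOV2. Give each construct lit wells running your full program and dark wells shielded from their neighbors. Subtract the autofluorescence of untransfected cells, and keep the signal unsaturated.

A usable control has a dark/light ratio near one and the same absolute output as the unlit parent. Flatness alone could mean an inactive protein, so also verify expression if your switch is off in darkness. A response without AsLOV2 shows that light affects the assay independently of the domain.

Give the column to whichever mutant passes. If both fail, don't label either as locked.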